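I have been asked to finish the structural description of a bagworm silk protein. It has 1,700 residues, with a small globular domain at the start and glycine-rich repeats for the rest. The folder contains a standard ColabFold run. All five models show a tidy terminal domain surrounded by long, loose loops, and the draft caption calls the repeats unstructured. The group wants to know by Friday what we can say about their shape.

I should count the non-gap sequences at each alignment position and search again with Jackhmmer before accepting that caption. ColabFold's MMseqs2 search can leave low-complexity repeats almost unaligned, and AlphaFold2 then tends to draw coil. My five models share one alignment, so their agreement cannot exclude this.

I will cut the protein into fragments below about 1,000 residues, with domains whole and repeats unmasked. For each, I will merge Jackhmmer hits from UniRef90, small BFD and MGnify, starting at 50% minimum coverage and 20% minimum identity. That can yield hundreds of times more sequences, but I need to see that they land on the repeats. Then I will predict five models with eight ensemble passes, relax them with Amber, and compare topologies across runs and fragments.

If one fold keeps returning, even at a pLDDT near 50, the caption will call it an alignment-dependent hypothesis and give both searches. The evidence for this approach is thin, and AlphaFold2 can invent solenoids, so anything firmer must wait for diffraction or NMR on the fibres.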